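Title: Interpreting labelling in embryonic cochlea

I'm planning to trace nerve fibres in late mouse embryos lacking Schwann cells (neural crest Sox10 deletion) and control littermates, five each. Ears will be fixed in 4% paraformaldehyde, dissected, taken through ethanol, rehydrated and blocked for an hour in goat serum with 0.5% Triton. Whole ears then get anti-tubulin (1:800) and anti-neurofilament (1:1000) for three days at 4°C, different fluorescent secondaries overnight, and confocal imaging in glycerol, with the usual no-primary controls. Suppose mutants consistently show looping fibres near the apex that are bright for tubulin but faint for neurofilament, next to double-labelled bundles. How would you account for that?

I'd start with what the two markers report. Growing axons contain abundant microtubules from the outset, whereas neurofilament accumulates as they mature and thicken. Fine branches and growing ends can therefore be bright for tubulin and faint for neurofilament. The apex is also the least mature part of the late embryonic cochlea, so it is where I'd most expect such fibres.

Could the neurofilament antibody simply have penetrated less well? For that to explain the pattern, it would have to reach the neighbouring bundles yet miss the loops in the same patch of tissue. Dense bundles should be harder to penetrate than loose fibres, and ethanol, Triton and three days of incubation give good access in an embryonic ear. Unless the loops consistently lie much deeper than the bundles, which the confocal stacks will show, I'd dismiss this.

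I also wonder whether the loops are really axons, since a general tubulin antibody labels supporting cells too. But those cells would have to mimic long, looping fibres specifically in mutants, and faint neurofilament staining itself favours a neuronal identity. Following the loops back into the double-labelled bundles should settle that in the same images.

I would therefore read these as real, misrouted nerve fibres that are thin or immature, with plenty of microtubules but little neurofilament so far. The adjacent bundles contain older or thicker axons, and pool the signal from many of them. Without Schwann cells, growing fibres probably lose some of the constraint that keeps them on course and so wander into loops. Missing glial signals may also slow neurofilament accumulation or phosphorylation, although the staining alone doesn't establish that, or identify a separate neuronal type. I'd use tubulin to map the full extent of the loops, since neurofilament alone would underestimate them.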